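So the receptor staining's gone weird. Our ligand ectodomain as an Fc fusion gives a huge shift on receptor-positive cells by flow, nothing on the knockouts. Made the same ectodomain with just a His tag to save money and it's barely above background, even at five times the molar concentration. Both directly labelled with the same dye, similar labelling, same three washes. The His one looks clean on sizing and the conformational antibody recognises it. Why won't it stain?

It's almost certainly avidity. The Fc fusion is a dimer and holds on to two receptors at once, whereas your His version is presumably monomeric and falls off during the washes. Adding more won't fix a fast off-rate.

Make it multimeric. Biotinylate it lightly, ideally through an AviTag, and preassemble it with fluorescent streptavidin at about 4:1. For a quick try today, premix it with anti-His antibody at two ligands per antibody. Stain on ice, wash once and read promptly, with the knockouts alongside.

If that fails, see whether a large excess of unlabelled His protein blocks a subsaturating dose of the Fc fusion, without washing in between. Blocking means it binds, so suspect dye on the binding site. Otherwise, move the tag or return to the Fc.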